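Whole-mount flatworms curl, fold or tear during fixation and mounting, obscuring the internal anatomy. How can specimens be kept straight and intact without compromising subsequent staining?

Relax or rapidly kill the worms before they can contract, then fix them straight, because curls are hard to undo once the tissue has hardened. The best method depends on the animal and the stain.

1. Start with clean, undamaged specimens. Starve planarians for a week, and rinse parasites in saline. Move them with a wide-bore pipette or soft brush.
2. Match the first step to the worm. For planarians, 5% N-acetylcysteine in PBS for 5 to 10 minutes kills them and removes mucus, though overexposure causes tearing. For marine species, use about 7% magnesium chloride hexahydrate mixed equally with seawater until movement stops. For flukes and tapeworms destined for carmine or haematoxylin, pour on nearly boiling saline and transfer immediately to fixative. For antibodies or in situs, avoid heat and try chilling instead.
3. Fix in plenty of 4% formaldehyde, for 20 to 30 minutes for small planarians or several hours to overnight for larger worms. Rock small specimens gently in a broad dish. Lay persistent curlers on fixative-soaked filter paper under a coverslip for the first 10 to 20 minutes, then release them so fixative reaches both sides. Avoid pressure if you need measurements, since it distorts the organs.
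4. Change solutions gradually, using 25, 50, 75 and 100% alcohol for about ten minutes each. Small mesh baskets save repeated handling. If worms disintegrate during an in situ, reduce proteinase K and postfix for ten minutes.
5. Mount with spacers as thick as the specimen, made from coverslip fragments or tape. Step fluorescent samples into 80% glycerol. For carmine preparations, dehydrate fully, clear in methyl salicylate and mount in Canada balsam. Holding them flat between slides during dehydration prevents late curling.

Try two or three conditions on five spare worms each, taking them through the full stain. If planarians still tear, the nitric acid and formic acid (NAFA) protocol is gentler on delicate tissue. Specimens already fixed curled are best imaged by confocal or sectioned.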